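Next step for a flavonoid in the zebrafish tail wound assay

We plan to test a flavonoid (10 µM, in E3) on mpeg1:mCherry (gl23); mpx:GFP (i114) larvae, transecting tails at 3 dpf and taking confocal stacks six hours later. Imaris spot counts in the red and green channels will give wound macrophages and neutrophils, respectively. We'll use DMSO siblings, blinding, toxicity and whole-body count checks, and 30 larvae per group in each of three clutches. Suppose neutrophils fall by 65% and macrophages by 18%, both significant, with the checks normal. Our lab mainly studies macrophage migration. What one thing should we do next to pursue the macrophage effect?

It depends on what that 18% is made of. General sickness or a smaller macrophage pool would be obvious explanations, but your toxicity and whole-body checks argue against both. Chance and scoring bias are also poor candidates with blinded siblings across three clutches. I would accept that there are fewer red spots at the wound.

The drop could be secondary to losing neutrophils, which supply signals and debris that attract macrophages. That is possible at six hours, although larval macrophages can reach wounds without them. Testing it would take a depletion experiment, and both that and live tracking assume the missing red spots really are macrophages.

Your counting has not established this. Imaris scores each channel independently, so a neutrophil with enough red signal enters both totals. The mpeg1 reporter need not be perfectly exclusive, mCherry is stable enough to persist after transient expression, and bright GFP can leak into the red channel under some acquisition settings. The size of your neutrophil effect makes this matter. If about 28% of control red spots were neutrophils, losing 65% of them would produce the entire 18% decrease with no change in macrophages. Even half that overlap would explain half your effect. Whole-body counts would still look normal, because those cells would simply be elsewhere in the larva.

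So I would reanalyze the stacks you already have, classifying each wound cell in both channels, and repeat the treatment comparison by clutch with neutrophils excluded from the red count. Take one precaution when classifying: inspect double positives in individual optical sections, still blinded. A cell filled with GFP throughout should count as a neutrophil, whereas a red cell containing a green inclusion is probably a macrophage that has eaten neutrophil material and should stay in.

I cannot tell whether the overlap is that large in your fish, but I am confident this is the best next step. It needs no new larvae and shows whether you have a macrophage effect to pursue.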